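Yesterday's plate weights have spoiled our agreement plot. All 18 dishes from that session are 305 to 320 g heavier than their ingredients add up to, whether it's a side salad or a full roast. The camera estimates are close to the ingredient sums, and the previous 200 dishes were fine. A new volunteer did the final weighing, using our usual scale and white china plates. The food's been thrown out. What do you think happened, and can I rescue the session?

The volunteer almost certainly weighed the food with the plate included, without taring it. A nearly constant excess regardless of portion size is just what that produces, and the 15 g spread could easily be variation between plates plus small serving losses. You can very probably rescue all 18 dishes.

Ask the volunteer to show you how they weighed a dish, then weigh the empty plates individually on the same scale.

- If the plates weigh about 305 to 320 g, you have your explanation. Subtract their mean weight from each reading, or each plate's own weight if you can match it to its dish. Using the mean should leave an error within about 8 g, which matters mainly for the smallest salads.
- If the plates are clearly a different weight, look for a tray or cover of about 310 g, or a tare set with a lighter plate. Recreate that setup and subtract the offset you measure.
- If you can't reproduce the offset, check the scale with a known weight and leave these readings out of the main plot. You can still report the camera estimates against the ingredient sums separately.

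Take the correction from the weighed plates, because deriving it from the camera estimates would build in the agreement you are trying to test. Afterwards, check that the corrected weights differ from the ingredient sums by about as much as they did for the previous 200 dishes.

Keep the original readings, put the corrected values in a new column with a dated note, and calculate the bias and limits of agreement with and without this session. If they barely change, a sentence in the methods will cover it.

For future sessions, number the plates underneath and record their empty weights once. Everyone can then write down the plate number and total weight and let the spreadsheet subtract, flagging any mismatch with the ingredients before the food is thrown out.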